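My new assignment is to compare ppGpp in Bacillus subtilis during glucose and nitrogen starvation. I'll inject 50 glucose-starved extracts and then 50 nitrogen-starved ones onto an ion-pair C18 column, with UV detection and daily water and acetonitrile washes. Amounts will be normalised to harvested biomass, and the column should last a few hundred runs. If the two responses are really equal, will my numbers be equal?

Different culture densities needn't trouble me, because I'm normalising to biomass. What catches my eye is that the second group meets a surface already exposed to the whole first group. Anything that washing leaves behind can alter how later samples travel, turning run order into an apparent treatment effect.

With E. coli extracts, ppGpp can develop overlapping sharp and flat components after 30–50 injections, probably because divalent metals collect and bind its phosphates. Bacillus contains such metals too, so I suspect the same, though I can't assume the timing. Nitrogen starvation could then look falsely weak.

I'll interleave the groups and record a ppGpp standard's area and shape on the new column and every ten injections. Once I've verified pH 8 tolerance, I'll wash with 50 mM EDTA, pH 8.0, every 20–25 injections to begin with, bracketed by 5% acetonitrile rinses. If the same problem is developing, the standard should sharpen after a wash. Washing doesn't guarantee adequate detection, so I'll also spike Bacillus extracts at the expected concentrations, and move ppGpp and any pppGpp measurements to anion exchange if those fail.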